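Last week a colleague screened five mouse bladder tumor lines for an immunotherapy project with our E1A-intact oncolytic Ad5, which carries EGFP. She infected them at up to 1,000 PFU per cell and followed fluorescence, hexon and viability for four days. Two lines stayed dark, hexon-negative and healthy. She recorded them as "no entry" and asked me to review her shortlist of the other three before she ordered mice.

Those exclusions are premature. Mouse cells can stall after early gene expression, showing no EGFP, hexon or killing, yet express E1A, raise surface MHC I and CD80, and respond in vivo.

She should blot for E1A at 24 and 48 hours, including a permissive human line and an immediately washed carryover control. Any line making new E1A stays. A line goes only if E1A is undetectable at the highest dose while the human control works. The evidence rests on one line and backbone, so she should confirm responses in immunocompetent mice.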